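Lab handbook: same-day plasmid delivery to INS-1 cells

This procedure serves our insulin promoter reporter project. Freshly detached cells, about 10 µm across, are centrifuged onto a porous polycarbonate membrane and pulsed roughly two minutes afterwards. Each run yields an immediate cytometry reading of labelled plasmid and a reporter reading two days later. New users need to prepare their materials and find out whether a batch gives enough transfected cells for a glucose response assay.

1. **Always coat with alumina.** Deposit about 12 nm by atomic layer deposition at 90 °C. Spinning alone does not ensure a seal, and bare, PVP-coated or even fibronectin-coated polycarbonate admits little plasmid this soon. Alumina admits far more, probably because cells grip it quickly.
2. Choose 200 nm nominal pores at 0.6% porosity, which balances cell survival against coverage.
3. Load 2,700 cells/mm² and spin for one minute at 200g to bring them onto the pores.
4. Rest the membrane on 0.2 mg/ml labelled plasmid in water. Deliver two 40-second trains (28 V, 200 µs, 40 Hz) across a 0.5 mm electrode gap, then measure uptake promptly to separate entry from expression.
5. Qualify any alternative surface against alumina at our two-minute delay, especially fibronectin, for which evidence is sparse. When uptake disappoints, inspect for clumps before touching the voltage, because they suggest weak adhesion.
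6. Replate a counted sample and measure expression and total cells after 48 hours, since staining misses detached cells. Untreated and pulse-only controls help distinguish pulse damage from plasmid toxicity.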